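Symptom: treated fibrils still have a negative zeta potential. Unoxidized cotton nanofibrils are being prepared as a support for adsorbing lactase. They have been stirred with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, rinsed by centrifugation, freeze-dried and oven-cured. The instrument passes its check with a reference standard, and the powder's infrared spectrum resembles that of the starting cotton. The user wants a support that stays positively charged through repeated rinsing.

The likely cause is that the silane was rinsed out before it reached the oven. The customary pH 4 keeps silanols stable and leaves their fixation to the cure. Adding more reagent does little under these conditions, and longer heating cannot fix material that has already gone.

The remedy is a day of reaction near pH 8, where the silane probably condenses before the first rinse. Work under fume extraction.

1. For each gram of dry cellulose, stir 33 g of a 3 wt% suspension into 133 mL methanol for half an hour.
2. In another vessel, mix 333 mL water with 83 mL of 42 wt% silane in methanol. Set the pH to 8 using dilute sodium hydroxide and allow two hours of stirring at ambient temperature.
3. Pour the mixtures together and correct any drift from pH 8. Keep them stirring, unheated, for 24 hours.
4. Spin down the solids, rinse them thoroughly with water and freeze-dry them.
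5. Cure for one to three hours at 110–150 °C. The best conditions are unknown, so try the gentlest first.

To confirm the repair, rinse a portion with ethanol and run it beside untreated cotton fibrils. Its zeta potential should now be positive, with alkyl infrared bands near 2850 and 1467 cm⁻¹. If doubt remains, look for solid-state carbon-13 NMR signals at 12–33 ppm or extra thermogravimetric losses near 230 and 470 °C. A lone decomposition step near 350 °C points to failure. None of these tests proves bonding to cellulose, since deposited polysiloxane gives the same signs.

Before loading enzyme, use electron microscopy to check for poorly redispersed fibrils and particles about 10 µm across. The recipe supplies about 60 mmol of silane per gram, and smaller doses are untested, so compare any reduction against the full amount. Experience is limited to one silane and one kind of fibril, so also confirm that the charge survives your working buffer.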